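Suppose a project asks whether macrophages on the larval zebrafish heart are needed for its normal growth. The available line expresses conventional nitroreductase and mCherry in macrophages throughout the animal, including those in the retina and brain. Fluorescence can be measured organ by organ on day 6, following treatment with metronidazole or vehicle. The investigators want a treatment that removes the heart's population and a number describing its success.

Cell death requires both the enzyme and sufficient local drug. When several organs share the enzyme, selectivity must therefore come from unequal exposure, which a bath is not designed to provide.

Now inject volume v at concentration C into a body of volume V. After mixing, the concentration is Cv/V, or C/100 if v is one hundredth of V. However, the caudal vein drains to the heart, so a bolus placed there arrives before mixing is complete. The heart may briefly see much more than Cv/V, while distant tissue, however permeable, may stay below a lethal dose.

It follows that one should pilot caudal vein injections during days 3 to 5 against matched vehicle. Measured fluorescence is approximately background plus cell number times brightness per cell. After background subtraction, each organ's loss is therefore 1 − treated mean / vehicle mean. Select the lowest dose that depletes the heart, reducing it if the retina also fades.

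This mechanism is unmeasured, and practical support comes from one glial driver. Macrophages also migrate, so verify depletion and sparing by counting cells in each relevant organ.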